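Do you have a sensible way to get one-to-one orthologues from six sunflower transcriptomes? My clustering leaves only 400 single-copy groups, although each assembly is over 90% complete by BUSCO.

I'd reduce each assembly to one protein per gene, then extract orthologues from gene trees. Your likeliest problem is isoforms and alleles being counted as extra copies. BUSCO completeness includes duplicated hits, so check that fraction first. Sunflowers also have real paralogues from ancient genome duplications, which strict single-copy clustering throws away.

1. Predict coding sequences with TransDecoder, using the default 100 amino acid minimum and homology support from DIAMOND or Pfam.
2. Keep one isoform per assembler gene, choosing the longest coding sequence or the best expressed. If you lack gene groupings, Corset can build them from mapped reads.
3. Collapse the remaining near-identical coding sequences within each sample using CD-HIT-EST at about 98 to 99 percent. Going much lower risks merging recent paralogues.
4. Rerun BUSCO. Duplication should drop substantially while completeness falls by no more than a few points. If one sample stays far more duplicated, check its ploidy and for contamination. Helianthus tuberosus, for example, is hexaploid, and one polyploid can wreck the single-copy count.
5. Run OrthoFinder with alignment-based trees, ideally adding the H. annuus reference proteins and lettuce as an outgroup, with primary transcripts only. Use the hierarchical orthogroups for the sunflower node, which separate older duplicates.
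6. For groups that still have extra copies, use PhyloPyPruner or the Yang and Smith scripts to collapse same-sample duplicates and extract one-to-one subtrees. Accept four or five of the six samples if your analysis allows, because unexpressed genes otherwise cost you many groups.

I'd expect a few thousand usable groups from diploids. Before any dN/dS work, make codon alignments and inspect those with unusually high synonymous divergence, which often reveals hidden paralogues.

If all six are close diploid relatives of H. annuus, mapping reads to its genome with STAR and building consensus coding sequences is simpler, at the cost of some reference bias. If you only need a species tree, ASTRAL-Pro takes multicopy gene trees directly.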